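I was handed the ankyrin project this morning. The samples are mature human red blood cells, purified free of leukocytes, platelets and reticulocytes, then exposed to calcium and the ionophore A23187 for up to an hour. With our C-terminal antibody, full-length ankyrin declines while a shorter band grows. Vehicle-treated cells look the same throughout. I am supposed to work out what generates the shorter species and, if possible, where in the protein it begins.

My first thought is proteolysis. Could the two bands be changing independently? That happens when a stressed cell transcribes a short product from an internal promoter while disposing of the long protein, as damaged fibroblasts can do with FRNK and FAK. It requires new synthesis, though, and these are mature red cells, with neither nuclei nor ribosomes. The short species must come from protein that was already there. I will treat it as a fragment and get on with identifying the enzyme.

Calcium loading makes calpain the leading candidate. I will repeat the time course with excess EGTA in one arm and a cell-permeable calpain inhibitor in another, loading equal cell equivalents. I will lyse in the presence of chelator and protease inhibitors so that cutting stops at harvest. If calpain is responsible, both treatments should preserve ankyrin and suppress the lower band.

Since inhibitors are imperfectly selective, I will also see whether purified calpain produces the same band from untreated membranes. Then I will isolate the fragment and have its N terminus sequenced to locate the cut.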